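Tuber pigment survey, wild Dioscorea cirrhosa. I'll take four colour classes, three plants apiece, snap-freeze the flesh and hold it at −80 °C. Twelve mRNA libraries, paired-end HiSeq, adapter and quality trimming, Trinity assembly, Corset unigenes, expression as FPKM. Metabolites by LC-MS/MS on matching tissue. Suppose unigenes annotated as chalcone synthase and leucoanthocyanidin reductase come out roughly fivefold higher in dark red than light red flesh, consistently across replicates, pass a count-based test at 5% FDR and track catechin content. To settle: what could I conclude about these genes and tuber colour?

The first consideration is whether a fivefold difference could have arisen between the frozen flesh and the expression table. Library preparation and sequencing favour some transcripts over others according to length and GC content, but I am comparing each unigene with itself across libraries made the same way, so those biases largely cancel. An odd library would show up as one discordant plant, whereas here the replicates agree.

Read assignment deserves a thought because chalcone synthase belongs to a gene family and there is no reference genome in this pipeline. Corset groups contigs using shared reads and expression patterns, and all twelve libraries are counted against the same assembly. Remaining ambiguity could blur which family member is responsible, but it would hardly create fivefold differences in two unrelated sequences, both following colour. The significance test uses counts, so it does not rest on FPKM scaling. Catechin, measured by a method that shares none of these biases, moves the same way. I can take the differences as real.

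They also make biochemical sense. Chalcone synthase controls entry into the flavonoid pathway, and leucoanthocyanidin reductase makes catechin, a building block of proanthocyanidins, whose oxidation products are reddish brown.

I could conclude that both transcripts are substantially more abundant in dark red flesh and are associated with catechin accumulation. That makes these genes strong candidates for contributing to tuber colour through greater proanthocyanidin production, with causation left to functional tests.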